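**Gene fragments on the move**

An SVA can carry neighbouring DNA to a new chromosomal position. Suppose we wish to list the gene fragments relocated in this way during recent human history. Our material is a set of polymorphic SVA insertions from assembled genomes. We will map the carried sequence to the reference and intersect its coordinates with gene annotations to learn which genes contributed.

The gene list depends on locating each origin correctly. Keeping only unique matches loses real transductions, which can also match processed pseudogenes, repeats or other SVA insertions. Instead, filter hits by identity and eliminate as origins any followed by poly(A) or lying with an SVA inside one target-site duplication pair. A 30 bp minimum also loses events, as 3′ segments reach down to 9 bp. Compare these with candidate source elements and their flanks, and flag the matches. Intersect the resolved origins with genes, and list short candidates and ambiguous origins separately.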